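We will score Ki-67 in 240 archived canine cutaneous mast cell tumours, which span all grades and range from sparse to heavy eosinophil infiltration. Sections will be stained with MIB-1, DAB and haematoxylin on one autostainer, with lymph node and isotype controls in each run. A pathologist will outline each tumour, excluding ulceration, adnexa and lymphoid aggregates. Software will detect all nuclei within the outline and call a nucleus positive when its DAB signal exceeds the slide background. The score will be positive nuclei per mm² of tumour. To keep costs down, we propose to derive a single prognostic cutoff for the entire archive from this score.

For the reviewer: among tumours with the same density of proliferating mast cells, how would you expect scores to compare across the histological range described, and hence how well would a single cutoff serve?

Eosinophils matter here because they carry an enzyme that can develop the stain. Mature eosinophils do not divide and should be negative for Ki-67, but their granules are rich in a peroxidase that can deposit DAB without any antibody. Fixation, heat retrieval and a routine peroxide block reduce this activity, but cannot be assumed to abolish it, and the proposal does not describe a block. The granules lie so close to the nucleus that some brown signal is likely to fall inside its detected boundary. Since the software accepts any nucleus above slide background, even weak residual activity could be counted as proliferation.

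Several other concerns are less serious. Eosinophils would dilute a percentage of positive nuclei, but this score is per unit area, so they do not enlarge its denominator. Dividing cells in adnexa, ulcers and lymphoid aggregates are excluded by the outline, and one autostainer with run controls should limit staining drift. Crowded nuclei in high grade tumours may occasionally merge, though I would expect that error to be smaller. Scattered eosinophils, however, cannot be outlined away, and a clean control on tissue containing few of them would give false reassurance.

At the same density of proliferating mast cells, I would therefore expect heavily infiltrated tumours to score higher than sparsely infiltrated ones. I am fairly confident of the direction, but unsure of the size, which could be small if the processing destroys most of the enzyme. Because eosinophils can greatly outnumber dividing mast cells, miscalling only a modest fraction could carry an indolent tumour over the cutoff. Raising the cutoff to compensate would risk missing aggressive tumours with few eosinophils.

I would not support a single cutoff from the score as proposed. I recommend replacing peroxidase and DAB with alkaline phosphatase detection and a red chromogen. Before staining the archive, the authors should run the isotype control on a few of the most heavily infiltrated tumours and confirm that the software calls almost no nuclei positive. If that holds, deriving one cutoff is reasonable.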